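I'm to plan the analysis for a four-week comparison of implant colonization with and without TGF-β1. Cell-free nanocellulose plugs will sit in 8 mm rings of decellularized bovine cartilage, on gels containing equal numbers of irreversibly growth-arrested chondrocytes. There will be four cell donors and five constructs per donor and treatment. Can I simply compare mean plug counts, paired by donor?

The obvious worry is proliferation, but these cells cannot divide. Less obviously, weeks of culture might change something else that feeds the count and hands one group an advantage. Single-cell gene signatures suffer this way when mismatched control genes lift one score regardless of cell identity.

In living explants, surface erosion seems to liberate resident chondrocytes, so decaying controls can beat a matrix-protecting treatment. That finding varies between labs and needs checking in such cultures. But it requires live cells inside the cartilage, and my rings are decellularized. However much they erode, they have no residents to release.

I'll use the ordinary analysis: count blind, average the five constructs for each donor and treatment, and report the mean of the four paired differences with its confidence interval.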